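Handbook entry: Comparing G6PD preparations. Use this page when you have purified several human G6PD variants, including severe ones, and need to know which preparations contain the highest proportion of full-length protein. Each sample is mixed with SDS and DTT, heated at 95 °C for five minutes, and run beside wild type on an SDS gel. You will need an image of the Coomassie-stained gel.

1. Check sample preparation. Severe variants can persist as slow, dysfunctional dimers when loaded unboiled without SDS or reductant. These samples are fully denatured, so ordinary densitometry applies.
2. Confirm that variants migrate alongside wild type near 58 kDa. Reports of the slow dimer vary among labs, so inspect your own lanes.
3. Subtract background from an unsaturated image, because saturation understates strong bands.
4. Divide full-length intensity by total lane intensity and rank the preparations, since this estimates purity. Assay activity separately if you need to know about function.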